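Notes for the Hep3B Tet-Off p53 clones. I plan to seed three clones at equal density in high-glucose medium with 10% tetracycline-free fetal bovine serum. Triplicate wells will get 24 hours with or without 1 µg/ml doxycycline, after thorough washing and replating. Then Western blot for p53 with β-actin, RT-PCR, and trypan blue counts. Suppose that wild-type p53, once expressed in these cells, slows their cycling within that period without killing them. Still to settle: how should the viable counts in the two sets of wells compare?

I start with the switch. In Tet-Off cells, doxycycline keeps the transactivator off the promoter, so the wells without it make p53. Hep3B supplies no functional p53 of its own. Doxycycline retained in cells or on plastic could delay induction, but thorough washing, replating and tetracycline-free serum deal with the main sources. The blot and RT-PCR will show whether the message and protein appeared.

Next I follow the cells through the 24 hours. Those expressing p53 divide less often but stay alive, while the repressed cells carry on. Could doxycycline itself hold back the comparison wells? It can inhibit mitochondrial translation, but marked growth effects generally need higher doses or longer exposure. To erase the difference, 1 µg/ml would have to slow cycling as much as p53 does within one day. That is unlikely, particularly in high-glucose medium, where glycolysis cushions a mild respiratory deficit. Any small effect would narrow the gap.

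At harvest, cells could be discarded with the medium or left on the plastic. Without killing, I expect few floaters, and complete trypsinisation should recover both sets similarly. Arrested cells have intact membranes, so they exclude trypan blue and count as viable. The effect therefore appears in the number of live cells, with little change in the percentage alive.

I expect fewer viable cells in the wells without doxycycline, with similarly high percentage viability in both sets. The difference should be modest. If the doubling time is roughly 24 to 36 hours, even immediate, complete arrest would leave about 50 to 65% of the control count. Allowing for attachment, induction and only partial slowing, my rough estimate is 10 to 25% fewer cells, varying between clones with p53 expression. The p53-expressing wells should still hold about as many cells as attached initially, or more.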